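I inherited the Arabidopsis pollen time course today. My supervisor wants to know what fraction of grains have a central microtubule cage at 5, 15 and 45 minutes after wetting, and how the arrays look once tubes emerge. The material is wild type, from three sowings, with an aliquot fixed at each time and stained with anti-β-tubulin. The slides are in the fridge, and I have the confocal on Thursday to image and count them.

Do I need a special reporter for the grains? I would if I were filming them alive. Fluorescent tubulin fusions are mostly diffuse at that stage, and EB1 fusions are no help, so I would make a moderately expressing LAT52::mCherry-MBD line, using the MAP4 microtubule-binding domain.

But these slides contain native tubulin detected with an antibody. There is no fusion protein to misbehave, and this staining is what I would validate a live reporter against anyway. Fractions at set times also don't require following any individual grain. I can go ahead with ordinary imaging and counting.

Pollen labelling gives mixed results from lab to lab, so I'll first check that the filaments are well preserved and use a control without primary antibody to judge background, including the wall's autofluorescence. Then I'll take stacks through whole grains in randomly chosen fields, keeping the settings constant. I'll define a cage before scoring, hide the time labels, and calculate a fraction for each sowing at each time. Tubes will get their own description.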